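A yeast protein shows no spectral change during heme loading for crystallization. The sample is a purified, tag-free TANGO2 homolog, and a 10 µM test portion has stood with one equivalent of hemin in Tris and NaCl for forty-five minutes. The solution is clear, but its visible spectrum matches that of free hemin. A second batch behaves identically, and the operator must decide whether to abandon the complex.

Recording "cannot be loaded" could mistake slow binding for none. In this family, ferric hemin may yield a Soret peak only after four hours or longer, and reductant can advance and amplify it. Few homologs have been timed, so check directly. Split a new mixture, add 5 mM fresh DTT to half, and keep both halves away from light for six hours. Measure hourly around 412 nm, subtracting buffer-corrected spectra of protein alone and hemin alone, treated identically. If a peak develops, use the better condition and its plateau time before adjusting the hemin ratio.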